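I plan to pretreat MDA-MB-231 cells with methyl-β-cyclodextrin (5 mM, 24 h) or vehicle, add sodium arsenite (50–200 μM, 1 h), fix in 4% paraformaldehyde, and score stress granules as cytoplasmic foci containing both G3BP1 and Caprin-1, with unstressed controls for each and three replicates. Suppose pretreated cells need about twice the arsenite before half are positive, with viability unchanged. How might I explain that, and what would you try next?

Arsenite induces granules mainly by activating the kinase HRI, which phosphorylates eIF2α. Translation initiation falls, and the released mRNA condenses with G3BP1 and its partners. A doubled half-maximal dose means the cells have become less sensitive somewhere along that chain. Unchanged viability argues against selective cell loss, and requiring two markers makes it unlikely that you are counting unrelated foci.

Methyl-β-cyclodextrin extracts cholesterol, which could alter arsenite uptake or stress signalling. Over 24 hours, cells could also adapt their antioxidant defences or their levels of granule proteins. Cyclodextrin removes some other lipids too, so a rescue experiment is needed to assign the effect to cholesterol.

You can separate these possibilities by measuring phosphorylated and total eIF2α and puromycin incorporation across the same arsenite doses. If those responses also shift twofold, the change lies upstream, in arsenite handling or sensing. If translation shuts down normally but granules lag, assembly is affected, and G3BP1 and Caprin-1 abundance become worth checking. An eIF4A inhibitor such as rocaglamide, which induces granules independently of eIF2α phosphorylation, would test that distinction another way.

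My working explanation would be that cholesterol depletion raises the threshold for arsenite-induced granule formation. I would first measure cellular cholesterol and try restoring it with cholesterol-loaded cyclodextrin, then use the eIF2α and translation measurements to locate the affected step.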